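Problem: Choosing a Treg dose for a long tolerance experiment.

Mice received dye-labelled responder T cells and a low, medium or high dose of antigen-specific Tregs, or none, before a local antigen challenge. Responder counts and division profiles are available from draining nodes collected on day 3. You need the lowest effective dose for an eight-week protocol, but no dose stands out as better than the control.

**Possible cause:** These samples mix division with departure. Tregs appear to retain divided responders that would otherwise leave, so an effective dose can look inactive or even stimulatory. Precursor-corrected indices share the bias.

**Remedy:** Postpone the choice until you have a time course.

1. Use responders alone to find the days covering first divisions, splenic arrival and falling node counts.
2. Repeat the titration across those consecutive days, typically starting with 3 to 5. Allow at least three to five mice per dose per day, including controls.
3. Record absolute responder counts, excluding Tregs, and dye profiles in draining node, spleen, a non-draining node and challenged tissue. Include Annexin V and viability stains.
4. Take forward the lowest dose that reduces both dye dilution and counts across sites without raising apoptosis. Do not reject a dose for high node counts when spleen and tissue counts are low.

**Limit:** Retention is inferred from just one infection model. Look for extra divided cells in the node and fewer elsewhere before accepting it as the cause.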